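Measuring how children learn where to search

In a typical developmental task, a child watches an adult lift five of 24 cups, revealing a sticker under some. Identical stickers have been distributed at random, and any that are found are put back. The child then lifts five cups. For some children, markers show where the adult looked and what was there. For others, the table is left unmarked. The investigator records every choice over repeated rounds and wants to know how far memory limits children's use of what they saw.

Removing markers can alter a participant's goal as well as the memory load. Among adults, a minority may respond by repeating everything shown, including failures, despite practice and good comprehension. A mean score blends this accurate reproduction with real forgetting. Evidence for the effect is narrow, so its frequency in children must be estimated afresh.

Begin at the design stage by giving both conditions the same range of demonstrations, from wholly unsuccessful to wholly successful. Afterwards, plot each child's rate of neglected sticker cups against their rate of revisited empty cups, watching for a detached group.

The decisive step is to classify each child. A habitual copier lifts exactly the adult's cups in at least half the rounds whose demonstration included a failure. A habitual avoider lifts none of them in at least half the rounds whose demonstration included a success. Compare how common each type is across conditions, and check that the boundary suits the distribution and that moving it preserves the conclusion.

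Accidental matches are usually rare. With N cups, k choices and h demonstrated stickers, remembering only the stickers and guessing gives a match with probability 1/C(N−h, k−h), where C denotes combinations. For two stickers here, this is 1/1,540.

Then plot errors by demonstration quality. Copying errors peak after the worst demonstrations and vanish after flawless ones, where forgotten stickers would still cause omissions.

Finally, convert M neglected stickers and F revisited empties into an expected loss, (1−p)M + pF, where p is the probability that an untouched cup hides a sticker. Present the condition gap including and excluding copiers. If little remains, the gap is concentrated in them, though the split is descriptive because condition shapes who copies.

Explaining the copying requires separate questions about where the adult looked, what appeared and what the child intended. None of this applies if children were told to imitate.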